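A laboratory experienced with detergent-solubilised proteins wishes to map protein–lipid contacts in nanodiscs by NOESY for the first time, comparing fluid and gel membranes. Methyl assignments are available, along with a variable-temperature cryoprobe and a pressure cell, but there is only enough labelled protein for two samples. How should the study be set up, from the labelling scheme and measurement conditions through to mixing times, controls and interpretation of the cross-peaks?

I would make one sample in protonated DMPC and a matched control in chain-deuterated DMPC, then use pressure to take both from fluid to gel at constant temperature. This avoids the slower tumbling that comes with cooling.

Use perdeuterated, ILV 13CH3-labelled protein, aiming for 0.3 to 0.5 mM in D2O with deuterated Tris, since phosphate pH shifts under pressure. Choose MSP1D1, deuterated if affordable, or MSP1E3D1 if needed to leave several lipid layers around the protein. Optimise assembly with unlabelled protein and remove detergent thoroughly, since it gives similar NOEs. Check by HMQC that your assignments transfer.

Pure DMPC melts near 24 °C, rising roughly 20 °C per kbar, but even a small protein disrupts packing and can delay gelation by around 600 bar. Work near 30 °C to keep the gel within reach, comparing ambient pressure with 1.5 to 2 kbar, within your cell's rating. Your protein's shift may differ, so first locate the transition in unlabelled, loaded discs, looking for a sigmoidal drop in the lipid methylene signal in 100 bar steps, equilibrating for 15 minutes each. If the protein tolerates pressure poorly, compare 40 and about 5 °C, since loaded discs may be only partly gelled at 15 °C, and accept broader lines.

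Record 13C-edited NOESY-HMQC spectra, starting with 2D planes at 25, 50, 100 and 200 ms. Choose a mixing time in the initial build-up for both phases, probably 50 to 100 ms, and allow two to four days per 3D. Add a 13C filter where protein methyls overlap the lipid terminal methyl near 0.85 ppm. Finish with an ambient HMQC to confirm reversibility.

Genuine chain contacts, mainly near 1.3 ppm, should largely vanish in the deuterated control, while survivors point to protein, scaffold or detergent. Buried methyls provide internal negative controls. Changes that track the loaded-disc transition suggest a phase effect, whereas linear shifts suggest compression.

Interpret cross-peaks as proximity rather than precise distances. Gel lipids cross-relax faster and spread magnetisation along their chains, so stronger peaks need not mean tighter binding, and broadening can hide real contacts. Normalise to each methyl's diagonal and compare the pattern across residues. It may change little, since the lipids touching the protein probably stay disordered after the rest gels.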